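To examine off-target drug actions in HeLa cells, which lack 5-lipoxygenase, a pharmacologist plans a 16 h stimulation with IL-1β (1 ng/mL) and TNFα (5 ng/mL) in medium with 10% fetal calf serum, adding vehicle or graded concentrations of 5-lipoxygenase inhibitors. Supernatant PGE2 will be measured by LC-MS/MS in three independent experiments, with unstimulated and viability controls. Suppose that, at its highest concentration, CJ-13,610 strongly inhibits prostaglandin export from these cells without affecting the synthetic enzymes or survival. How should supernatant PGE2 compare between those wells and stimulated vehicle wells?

I start with how PGE2 reaches the supernatant. IL-1β and TNFα induce its synthesis inside the cell, and because it is mostly anionic at physiological pH, efficient release depends on transporters such as MRP4. Strongly inhibiting export should therefore reduce delivery to the medium even with synthesis intact. With no 5-lipoxygenase present, there is no arachidonate to be diverted from that pathway to offset the fall.

Could passive leakage catch up over 16 hours? Retained PGE2 would steeply raise the outward gradient, so some will escape. To erase the difference, though, leakage would have to replace nearly all the blocked transport early in the incubation, while outcompeting any intracellular metabolism. Given that export from these cells is strongly inhibited, I think it is likelier to soften the decrease than abolish it.

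I also wonder whether HeLa cells could be unusual in their transporters. Other cells might show a different effect size, which would matter when generalising. But this comparison is between treated and vehicle wells of the same line, in which the export block is given, so it cannot change the answer.

I expect supernatant PGE2 to be clearly lower at the highest CJ-13,610 concentration than in stimulated vehicle wells, though not necessarily down to unstimulated levels, with viability unchanged. The decrease would reflect reduced release, although it would look like inhibited synthesis from the medium alone. Matched cell pellets should show preserved or increased PGE2 and a higher cell-to-medium ratio.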